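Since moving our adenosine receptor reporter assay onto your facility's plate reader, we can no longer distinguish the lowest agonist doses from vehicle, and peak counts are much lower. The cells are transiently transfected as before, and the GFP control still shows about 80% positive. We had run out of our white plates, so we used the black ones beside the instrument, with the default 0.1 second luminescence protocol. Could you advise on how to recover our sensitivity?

The black plates are the most likely cause, compounded by the short read. They absorb light that white plates reflect towards the detector, often costing around tenfold in signal. Your GFP result makes transfection an unlikely culprit.

For the next run, I'd make these changes:

- Go back to opaque white plates. If they have clear bottoms, add white backing tape.
- Increase integration to 1 second per well, which helps separate weak signals from counting noise.
- Check that the protocol reads from the top with no emission filter, and optimise read height and gain, if adjustable, on a maximally stimulated well without saturating it.

To confirm the cause, split vehicle, low-dose and top-dose lysates between a black plate and a borrowed white one, then read both at 0.1 and 1 second. Judge by the separation from vehicle relative to replicate scatter, because raw counts aren't comparable between instruments. If you must use black plates meanwhile, 2 to 5 seconds per well with a glow reagent will recover some sensitivity.

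Should the signal remain poor, try fresh substrate at room temperature and compare the same lysate on your old reader, if available. With a flash reagent, inject and read each well in turn, since the signal can fade on the walk to the facility.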